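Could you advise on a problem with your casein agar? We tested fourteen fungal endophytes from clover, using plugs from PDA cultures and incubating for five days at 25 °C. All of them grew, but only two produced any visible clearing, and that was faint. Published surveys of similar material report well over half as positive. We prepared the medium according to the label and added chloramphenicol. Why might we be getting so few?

My best bet is that five days was too short, as many endophytes grow slowly and clear casein late. Reincubate the plates if you still have them, and read at days 7, 10 and 14. If the colonies are already large, the following causes become more likely.

- Clearing may be hidden. Casein agar can be quite translucent, and many fungi digest it only beneath the colony. Scrape the growth off a spare plate and flood with 10% trichloroacetic acid (corrosive) for ten minutes. Intact casein whitens while digested areas stay clear, making this the quickest check.
- Readily available nutrients may be repressing protease production. PDA plugs carry sugar with them, so compare them with 3 to 5 mm plugs from water agar cultures.
- The medium may not suit their enzymes. Try a low nutrient agar with 0.4% gelatin at about pH 6, developed with saturated ammonium sulphate. Many endophyte surveys use gelatin, so their positive rates may not be comparable with yours.

Chloramphenicol at the usual 50 to 100 mg/L is unlikely to be responsible.

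For the repeat, pour thin plates of about 15 mL, allow one per flooding date, and include a known producer such as Aspergillus oryzae. Fast spreaders, including this control, can cover their own halos, so try moving their plates to 4 °C while free agar remains and flooding a week later. Secreted enzyme can then clear beyond the halted colony, but mark the edges, as some endophytes keep growing in the cold. If the control also fails, send us the lot number, as the medium then needs investigating.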